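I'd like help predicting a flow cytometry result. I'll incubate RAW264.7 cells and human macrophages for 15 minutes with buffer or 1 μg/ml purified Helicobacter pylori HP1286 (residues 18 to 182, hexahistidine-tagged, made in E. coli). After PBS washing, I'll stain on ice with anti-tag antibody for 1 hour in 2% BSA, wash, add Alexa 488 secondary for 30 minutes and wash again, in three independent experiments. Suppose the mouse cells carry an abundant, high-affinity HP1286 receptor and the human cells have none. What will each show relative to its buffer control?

Indirect staining works most simply on cells like lymphocytes, which have little autofluorescence, capture little antibody and leave bound ligand on their surface. Macrophages depart from that, so it is worth checking whether the differences matter.

Their Fc receptors can bind your antibodies, and BSA will not block this. However, your buffer controls receive the same antibodies, so this background, like autofluorescence, appears in both samples. It would have to rival the signal from an abundant receptor to hide binding, which is unlikely with titrated antibodies. An Fc block would improve the separation.

Macrophages also internalise ligand quickly. If your 15-minute incubation is warm, some HP1286 will become inaccessible, but nearly all would have to disappear to erase the signal. At roughly 50 nM monomer, free protein should keep occupying available high-affinity receptors, and staining on ice then stops uptake and slows dissociation. Binding on ice would minimise that loss.

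The hexahistidine tag could conceivably stick to cells by itself. It is mostly uncharged at pH 7.4, though, and weak interactions at this concentration should not survive repeated washes and 90 minutes of staining. An unrelated tagged protein would confirm that, but I would expect little signal from it.

You should see a clear rightward shift in Alexa 488 fluorescence for HP1286-treated RAW264.7 cells, while treated human macrophages should essentially overlap their buffer control. Both baselines may be fairly bright and may differ, so compare each cell type with its own control.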